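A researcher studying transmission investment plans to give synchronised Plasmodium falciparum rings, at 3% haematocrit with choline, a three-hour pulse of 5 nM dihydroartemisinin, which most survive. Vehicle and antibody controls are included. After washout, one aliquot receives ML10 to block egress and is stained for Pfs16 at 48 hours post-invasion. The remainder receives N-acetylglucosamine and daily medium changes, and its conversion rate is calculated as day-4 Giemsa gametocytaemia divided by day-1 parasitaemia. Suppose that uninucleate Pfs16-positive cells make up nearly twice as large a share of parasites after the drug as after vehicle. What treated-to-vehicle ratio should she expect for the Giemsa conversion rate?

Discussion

Start by establishing which parasites each assay counts. ML10 prevents egress, and N-acetylglucosamine prevents asexual propagation, so both measurements describe the generation that received the drug. Any commitment induced for the following generation is invisible to both. A true doubling would therefore require the treated rings to convert within the same cycle. That route exists, but most sexual rings inherit their fate from the preceding schizont, before this pulse was given.

Next consider selective killing. Doubling the sexual share by removing asexual parasites requires about half of all parasites to disappear while every sexual ring is spared. Most survive, and damaged ones can still be counted on a day-1 smear, so shrinking denominators should contribute only modestly. Lingering drug is also unlikely to matter, because dihydroartemisinin is short-lived and washed out, although the pulse itself may kill some sexual rings.

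Now ask how many cells the staining result represents. Choline suppresses commitment, so take an illustrative baseline of 1%. Doubling it needs only one additional positive cell per hundred parasites. Meanwhile, a sublethal artemisinin pulse could delay or arrest tens per hundred, leaving them uninucleate at 48 hours when their untreated counterparts are schizonts. A single nucleus then no longer distinguishes a gametocyte from an asexual parasite, and identification rests on Pfs16, an early marker whose expression does not guarantee sexual development in stressed cells. If twenty per hundred are delayed, only one of those twenty need stain to produce the whole increase. Vehicle and antibody controls would not reveal this, since the vehicle lacks the arrested population and the antibody may be binding genuine Pfs16.

By day 4, such cells would have died or resumed asexual growth without forming recognisable gametocytes. The Giemsa numerator should consequently contain mainly the rings already committed in both arms.

The expected treated-to-vehicle ratio is about 1, possibly slightly lower. Same-cycle induction remains possible, but a ratio near 2 is considerably less likely.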